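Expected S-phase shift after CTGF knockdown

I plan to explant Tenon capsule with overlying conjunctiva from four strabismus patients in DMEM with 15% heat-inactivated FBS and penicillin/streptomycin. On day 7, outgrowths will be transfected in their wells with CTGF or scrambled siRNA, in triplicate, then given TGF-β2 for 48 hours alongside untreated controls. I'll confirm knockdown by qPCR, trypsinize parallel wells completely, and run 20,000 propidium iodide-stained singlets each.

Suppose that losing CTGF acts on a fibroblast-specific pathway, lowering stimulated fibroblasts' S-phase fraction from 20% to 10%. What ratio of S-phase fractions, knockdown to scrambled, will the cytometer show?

If every cell counted were a fibroblast, I would divide 10% by 20% and get 0.5, so I need to consider what is in these wells. The explants retain their conjunctiva, whose epithelium migrates out within the first few days, often ahead of the fibroblasts. Serum-containing DMEM favours fibroblasts over weeks and passages, but these cultures are transfected in place on day 7. I would expect substantial epithelial sheets at harvest. Complete trypsinization collects them, and propidium iodide cannot distinguish them from fibroblasts.

Because the pathway is fibroblast-specific, epithelial cells add the same S-phase background to both arms. As a rough illustration, with half the cells epithelial and 10% of those in S phase, scrambled wells would read 15% and knockdown wells 10%, a ratio of 0.67. With three quarters epithelial, they would read 12.5% and 10%, a ratio of 0.8.

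Could TGF-β2 rescue the ratio by arresting the epithelium? Completely arrested cells would dilute both arms equally and leave it at 0.5. However, I would expect only partial arrest in a fresh outgrowth in 15% serum, and even 5% epithelial S phase gives about 0.6 to 0.7 for those mixtures. The qPCR would not warn of this, since CTGF transcripts can fall in both cell types.

I therefore expect the cytometer to show a ratio between 0.5 and 1, roughly 0.6 to 0.8, understating the fibroblast response and varying with each outgrowth's composition. The exact value requires measuring that composition. To recover 0.5, I would remove the conjunctiva and passage the fibroblasts before transfection, or co-stain for cytokeratin and vimentin and analyse DNA content only in the cytokeratin-negative, vimentin-positive cells.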